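Reticulum-targeted mCherry is meant to show which root cells switch on a plant promoter. I read that some of the protein stays free and crosses into adjacent cells, drawing the boundary too wide. Only cells with a clear reticulum pattern should count.

Nanovials, little open cups that each catch one cell's antibody, have a related weakness. While cells are loaded together, stray antibody lands in other cups and gives non-secretors a signal. Both methods confuse receiving a molecule with producing it.

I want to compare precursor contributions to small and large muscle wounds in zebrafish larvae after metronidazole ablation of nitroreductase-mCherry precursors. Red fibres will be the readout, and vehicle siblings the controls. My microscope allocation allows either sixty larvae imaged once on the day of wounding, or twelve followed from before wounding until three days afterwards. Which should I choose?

I too would have a rich source of label next to possible recipients, so borrowed signal could pass for the real thing. Dying precursors match the producing cells, and injured fibres match the neighbours. Both wound sizes could show contributions that never occurred.

Existing fibres can briefly go red after ablation and injury, probably from released mCherry, with no fusion involved. I have no established localisation test or blocker, so I need each fibre's history.

I'll follow the twelve, imaging before wounding, hours later and daily. I'll exclude and report pre-existing and early, fading label. Lasting label from about one to two days will count, with a separate vehicle-defined window for large wounds because they heal more slowly.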